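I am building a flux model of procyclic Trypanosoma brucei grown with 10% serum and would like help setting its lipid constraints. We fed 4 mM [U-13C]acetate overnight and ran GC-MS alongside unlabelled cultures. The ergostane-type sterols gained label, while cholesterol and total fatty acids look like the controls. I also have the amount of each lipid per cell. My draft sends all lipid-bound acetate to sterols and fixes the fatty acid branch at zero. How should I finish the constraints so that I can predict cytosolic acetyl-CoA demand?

Excess 13C enrichment is incorporated tracer carbon divided by all the carbon in a pool, so a large pool can receive plenty of tracer and barely change. Your cells scavenge serum lipids and hold roughly five to ten times more fatty acid than sterol. Similar amounts of acetate can enter both classes while only the sterols rise above natural background. Fixing that branch at zero could therefore omit about half of the acetate retained in these lipids.

1. Estimate the excess you could expect. Take a provisional acetate input from an independent source, multiply by two carbons, and divide by your measured pool carbon. If the answer approaches the scatter among controls, switch to 14C, whose natural background is negligible.
2. Incubate about 10^8 cells for 16 hours in 5 ml of medium with 4 mM acetate and 10 µCi of [1-14C]acetate. Match glucose, threonine and leucine to the condition you are modelling.
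3. Extract the lipids and transesterify in methanol and sulfuric acid (40:1) at 80°C for one hour. Resolve methyl esters from sterols by thin-layer chromatography and count both bands.
4. Divide each band's dpm by the medium's dpm per nmol of total acetate, then by hours and cell number. Use these rates to constrain retained acetate label.
5. Use parallel 13C cultures to identify the sterols being made, plotting each separately. Imported cholesterol should remain unlabelled, and labelled endogenous sterols confirm uptake.
6. Record fatty acid 13C as below detection. Multiply the smallest detectable excess by pool carbon, divide by two, and normalise as above. This gives only a ceiling to compare with the radiolabel rate.

Retained label omits other precursors and carbon lost along the pathway, so model those separately before predicting total demand. The near-equal split rests on one strain in rich medium, and dilution has not been directly tested as the explanation. If your radiolabel rate exceeds the ceiling, look for an additional cause.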